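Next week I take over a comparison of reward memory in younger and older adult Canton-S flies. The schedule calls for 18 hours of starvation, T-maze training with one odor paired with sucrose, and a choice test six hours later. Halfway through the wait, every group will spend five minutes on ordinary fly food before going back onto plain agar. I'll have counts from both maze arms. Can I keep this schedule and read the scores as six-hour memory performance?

The step to think about is the meal during the wait. I know that hungry Canton-S flies lose some or all of their learned approach when they get a few minutes of sucrose alone in an odor-free agar vial after training. If this schedule used dried-sucrose paper at that point, I would be lowering the very response I want to measure.

But the meal is ordinary food, and a brief meal of that leaves learned approach intact in these flies. For the rest of the wait they are on plain agar. The treatment that causes the loss never occurs, so I have no reason to change the feeding or add conditions.

My working order will be as follows.

1. I'll starve both age groups for 18 hours with water available, and keep the room at 23°C and 60% humidity.
2. I'll train in the maze, presenting one odor with plain paper and the other with dried sucrose. Every group will have a counterpart with the opposite odor rewarded. I'll alternate the ages so that neither always runs earlier in the day.
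3. I'll put the flies on sugar-free agar, give the five minutes of ordinary food at three hours, and return them to the agar.
4. At six hours, I'll let each group choose between the odors and count both arms.
5. I'll subtract the unrewarded-odor count from the rewarded-odor count and divide by their sum. Averaging each group with its counterpart gives one replicate, and I'll aim for ten per age.
6. I'll compare the two age means and put a confidence interval on the difference.

I'm keeping the schedule as written and reporting the scores as six-hour memory performance at each age.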